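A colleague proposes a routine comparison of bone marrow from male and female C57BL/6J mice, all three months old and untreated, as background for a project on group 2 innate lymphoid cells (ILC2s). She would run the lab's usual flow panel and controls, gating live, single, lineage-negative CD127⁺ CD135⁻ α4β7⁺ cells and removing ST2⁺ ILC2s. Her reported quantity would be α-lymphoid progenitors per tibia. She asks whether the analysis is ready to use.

Late ILC2 precursors bear little α4β7 in the resting marrow of adult C57BL/6J mice, so a gate demanding that integrin counts only part of their population. This matters whenever the number being reported is meant to cover those precursors. For that purpose, one would normally omit the gate and identify them within the lineage-negative CD127⁺ CD135⁻ population as ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells.

Her endpoint, however, is α-lymphoid progenitors, and α4β7 expression is part of their definition. A cell below the threshold does not belong to the population she is counting, so excluding it is correct. Removing the gate would mix other cells into the total and make the label on her graph wrong. The wider project's interest in ILC2s does not alter what this particular measurement means.

Her choice of ST2 to remove differentiated ILC2s is also sound. She should run the comparison as proposed, apply the same α4β7⁺ gate to both sexes, and report α-lymphoid progenitors per tibia.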